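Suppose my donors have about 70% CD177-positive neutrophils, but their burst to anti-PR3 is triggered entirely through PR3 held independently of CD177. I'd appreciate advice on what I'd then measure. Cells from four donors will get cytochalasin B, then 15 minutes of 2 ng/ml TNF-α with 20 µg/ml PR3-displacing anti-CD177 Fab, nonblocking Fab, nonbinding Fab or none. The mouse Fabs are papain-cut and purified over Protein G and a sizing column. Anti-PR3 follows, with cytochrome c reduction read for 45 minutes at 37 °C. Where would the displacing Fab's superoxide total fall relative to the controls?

Let's draw two pools of surface PR3, one on CD177 and one held independently. By your supposition, only the second triggers the burst. The displacing Fab strips the first, so we would see PR3 staining fall on the CD177-positive 70% while the signalling pool stays in place. For superoxide to change, the Fab must do something else.

Could it activate the cells itself? Cross-linking CD177 can stimulate neutrophils, and cytochalasin B with TNF-α makes them very responsive. However, Fabs are monovalent and lack Fc, and your Protein G and sizing steps should remove the intact IgG, bivalent fragments and aggregates most likely to cause trouble. The nonblocking Fab would also reveal a general effect of CD177 binding. We would need an epitope-specific agonist effect or a contaminated batch, and neither is likely. Wells containing each Fab without anti-PR3 would show either.

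Could displaced PR3 soak up the antibody? As a rough estimate, a hundred thousand molecules per cell at a few million cells per ml gives about 1 nM or less. A typical anti-PR3 dose of 5 µg/ml is about 33 nM, so the loss would be small. Those PR3 molecules were also binding antibody while on CD177, so moving them into solution creates little new demand. Any PR3 released by cytochalasin-assisted degranulation should be similar across the arms. By the same arithmetic, removing the CD177-bound pool frees too little antibody to boost the burst appreciably.

We should therefore expect the displacing Fab's 45-minute superoxide total to be about the same as with nonblocking Fab, nonbinding Fab or no Fab, with all four above the primed background without anti-PR3. Donors may differ in absolute output, but each donor's displacing-to-control ratio should be near one. The 70% CD177-positive fraction does not imply any drop, because the PR3 being removed contributes nothing to triggering.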